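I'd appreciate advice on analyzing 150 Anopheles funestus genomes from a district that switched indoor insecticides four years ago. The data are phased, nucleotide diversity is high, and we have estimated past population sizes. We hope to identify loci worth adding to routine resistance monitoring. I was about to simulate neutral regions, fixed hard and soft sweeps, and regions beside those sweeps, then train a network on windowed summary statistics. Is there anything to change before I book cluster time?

Yes, expand the training set. The alleles you most need to monitor may still be climbing, and your design has no label for them. You might hope their leftover diversity would earn a soft call, but that is uncommon. An ongoing hard sweep is usually mistaken for the neighborhood of a fixed one, so the window holding the target gets dismissed as linked.

Add four categories: partial hard, partial soft, linked to partial hard, and linked to partial soft. Generate around 2,000 examples for each of the nine using your size history, sampling the partial sweeps' present frequencies uniformly from 0.20 to 0.99. With 11 subwindows, select in the sixth for direct classes and in any other at random for linked ones. Match your missing data and polarization errors, include iHS and SAFE summaries, and normalize across subwindows before training.

You should then catch the majority of ongoing hard sweeps while doing about as well on fixed ones. Ongoing soft sweeps will remain difficult, and introgression or balancing selection can imitate partial sweeps. Not every group sees the same pattern, so also train your original design and compare errors, class by class, on reserved simulations.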